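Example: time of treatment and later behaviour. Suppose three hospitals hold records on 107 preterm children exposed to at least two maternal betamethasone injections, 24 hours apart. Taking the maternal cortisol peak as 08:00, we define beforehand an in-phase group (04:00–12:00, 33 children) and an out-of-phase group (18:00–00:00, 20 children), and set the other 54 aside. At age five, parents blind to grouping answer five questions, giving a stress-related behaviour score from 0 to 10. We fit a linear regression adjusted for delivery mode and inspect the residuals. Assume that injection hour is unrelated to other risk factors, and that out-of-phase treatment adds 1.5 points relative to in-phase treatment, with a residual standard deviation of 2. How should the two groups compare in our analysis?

Your assumptions remove the most obvious worry, which is that women treated at night differ in urgency or illness from those treated in the morning. With injection hour unrelated to other risk factors, the comparison should be unbiased. Doses 24 hours apart also fall at the same clock time, so the grouping is coherent. Betamethasone's long action could blur a biological timing effect, but your 1.5 points is already the assumed difference between these groups, so it shouldn't be discounted again.

I would consider the bounded score, since many children clustered at zero could make the residuals skewed and their variances unequal. That would have to be severe to undermine a comparison of means with 33 and 20 children, and your residual checks should reveal it. Adjusting for delivery mode could remove part of the effect if treatment timing influenced delivery, but nothing here suggests a substantial pathway of that sort.

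The practical limitation is precision. Setting aside 54 children leaves 53, and the standard error of the difference is about 2 × √(1/33 + 1/20), or 0.57 points. The expected effect is therefore about 2.6 standard errors, giving roughly 70 to 75% power at a two-sided 5% threshold. Chance imbalance in delivery mode would reduce that slightly.

You should expect the out-of-phase group to score about 1.5 points higher after adjustment, indicating more stress-related behaviour. An estimate at that value would have a 95% confidence interval of roughly 0.4 to 2.6 and a p-value near 0.01. The direction should be right in nearly every such study, although about one in four would miss statistical significance despite the effect being real.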